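How much can change before a measurement notices? Cut production of the constantly active receptor US28 tenfold, and cells keep about half of its chemical signal. A little receptor probably comes close to saturating the machinery downstream, so the protein seems less important than it is.

Or take hybrid male fruit flies carrying a chromosome segment from a donor species. Their preferences can shift while they still refuse donor females completely, probably because several cues each suffice for refusal. Offering less objectionable hybrid females can expose the shift. In both cases, what remains sustains much or all of the outcome.

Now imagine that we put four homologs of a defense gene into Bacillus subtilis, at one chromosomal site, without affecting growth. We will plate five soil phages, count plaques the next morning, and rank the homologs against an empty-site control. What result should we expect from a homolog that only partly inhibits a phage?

A visible plaque is another outcome that may need just a fraction of normal activity. Progeny per infection corresponds to the amount of receptor, or the fly's aversion, and the plaque to the persistent signal or refusal. A fivefold drop in progeny could leave counts unchanged, yet compound to 125-fold over three cycles. The homolog might therefore look useless.

The evidence comes from one defense family in enteric bacteria, where liquid assays can show stronger, more reproducible protection than plates. Bacillus may differ, so measure multiplication for all twenty pairs before ranking, however well the plates agree. Start at 0.001 to 0.01 phage per cell, harvest after hundredfold control amplification but before the plateau, and titer cell-free samples on a defense-free strain. Compare homologs within each phage, showing both assays.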